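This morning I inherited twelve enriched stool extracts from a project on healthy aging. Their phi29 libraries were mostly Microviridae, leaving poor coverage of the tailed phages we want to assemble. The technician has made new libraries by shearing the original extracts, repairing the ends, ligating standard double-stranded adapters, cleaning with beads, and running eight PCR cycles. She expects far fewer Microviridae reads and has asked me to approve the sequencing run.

Single-stranded genomes in a stool extract readily accept random primers, so phi29 is not the only way for them to take over a library. Tagged reverse transcription carried directly into PCR can yield just as much Microviridae, probably because the enzyme copies DNA and residual primer provides the second tag. Labs disagree on how consistently that happens, and with that protocol I would want a pilot before promising anything.

These libraries, however, got their adapters by ligation to duplex ends. No tagged random primer was ever present, and the PCR amplifies only molecules that already carry adapters. Single-stranded circles and their fragments are poor substrates for that ligation, whereas tailed phage DNA is just what it was designed for.

The technician's expectation is sound, and I will approve the run. I will assemble as usual, map against the contigs and a gut virus catalog, and check the drop in each donor's family table. Our report will carry the normal caveat that these libraries underrepresent single-stranded DNA, which suits our aim of assembling tailed phages.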